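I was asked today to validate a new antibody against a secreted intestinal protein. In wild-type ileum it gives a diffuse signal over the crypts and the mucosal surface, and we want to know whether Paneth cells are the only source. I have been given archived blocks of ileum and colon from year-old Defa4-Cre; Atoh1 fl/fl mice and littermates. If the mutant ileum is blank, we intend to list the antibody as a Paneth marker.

A blank section would not identify the source. By a year, this cross may also lack ileal goblet and enteroendocrine cells, even though the colon keeps them. A goblet product could therefore vanish too. The age effect is only thinly documented, so I will test these very blocks for lysozyme, MUC2, and chromogranin A, counting against littermates and using colon to confirm that the latter two stains work. If several lineages are gone, I will request tissue from mutants around eight weeks old and verify selective Paneth loss before testing the antibody.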